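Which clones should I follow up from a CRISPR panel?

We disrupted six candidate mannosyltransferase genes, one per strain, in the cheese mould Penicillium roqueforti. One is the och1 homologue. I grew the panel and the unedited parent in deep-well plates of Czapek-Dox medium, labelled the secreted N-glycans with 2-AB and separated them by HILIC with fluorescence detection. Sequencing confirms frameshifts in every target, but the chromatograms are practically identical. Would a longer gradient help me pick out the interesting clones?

Change the cultures before the gradient. No separation can reveal the loss of a glycan that the parent never made, and you have tested just one defined medium. In Aspergillus fumigatus, minimal medium leaves the wild type without detectable Och1-dependent glycans, whereas Sabouraud broth brings them out. Expression is the probable explanation, because a constitutive promoter makes them appear in minimal medium too. That evidence is limited to one strain background and two media, so check your mould as follows.

1. Pilot the parent in several media, then run the panel in the promising ones with Czapek-Dox alongside. Include Sabouraud, made with 40 g/L glucose, 5 g/L pancreatic casein digest and 5 g/L peptone at pH 5.6. Keep your normal incubation conditions, as the three days at 37 °C used for A. fumigatus would be too warm.
2. Add back each priority gene to its mutant under a constitutive promoter such as gpdA. These are positive controls, so don't treat their peak heights as natural levels.
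3. Fill all wells for a given medium from one batch, and process some uninoculated wells too. Glycans from the broth should show up in those wells and in the mutants. Leave out yeast extract, which supplies foreign mannoproteins.
4. Keep using total secreted protein, because a single reporter could miss the change.
5. Inject standards from Man5GlcNAc2 to Man9GlcNAc2, and keep collecting long after Man9 elutes.
6. Follow up any clone that loses a parental peak, provided the blank lacks that peak and the add-back restores it. Confirm outer chains by mass spectrometry and mannosidase treatment.

Where only the add-back has additional peaks, the enzyme is functional and you probably haven't found its inducing conditions. Where even the add-back looks unchanged, verify expression and consider overlap among your candidates before discarding the clone.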